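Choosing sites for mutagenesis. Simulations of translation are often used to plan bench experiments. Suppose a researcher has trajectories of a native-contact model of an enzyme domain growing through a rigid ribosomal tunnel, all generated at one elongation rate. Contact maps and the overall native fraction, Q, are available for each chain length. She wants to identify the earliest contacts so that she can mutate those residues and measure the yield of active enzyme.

Confirm that the early contacts persist under tenfold slower growth before selecting any mutations. Compare mean Q at each length, estimating uncertainty from 30 to 50 independent trajectories per rate, and keep slowing until successive profiles agree. Choose sites from the converged runs.

Reading the existing maps directly risks targeting artifacts. When synthesis outruns outward diffusion, residues apparently pile up and gain contacts, even in domains that fold after release. Evidence for this mechanism is slight, but it can be tested by checking that the excess disappears when the ribosome is removed.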